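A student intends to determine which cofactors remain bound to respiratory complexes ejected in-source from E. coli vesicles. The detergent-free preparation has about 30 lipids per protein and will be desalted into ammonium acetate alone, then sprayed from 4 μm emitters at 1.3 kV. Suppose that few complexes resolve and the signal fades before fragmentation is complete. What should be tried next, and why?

Model answer. A densely packed sample has been stripped of every additive, and is expected both to give up its components and to stay dispersed. When those two demands fail together, simply applying more force addresses at most one. The force required probably depends on how much matrix encloses each component.

Sparse peaks here suggest inadequate ejection, and the fading suggests aggregation. Cofactor-bearing complexes will be missed. It is tempting to adopt a powerful supercharger from liposome work, but those membranes contain up to 1,000 lipids per protein, and that remedy was not chosen to stabilize crowded vesicles.

The student should select a supercharger mild enough to suit this low lipid ratio. Plain glycerol, which desalting would normally remove, is known to aid ejection and prolong spraying with bacterial vesicles. A sensible first formulation is 5% (v/v) glycerol in 500 mM ammonium acetate, with about 300 μg/mL protein. Compared with the original at unchanged settings, it should give more resolved complexes without collision-cell activation and last for about 2,000 microscans. The student can then eject subunits and use their masses to establish which cofactors remain.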